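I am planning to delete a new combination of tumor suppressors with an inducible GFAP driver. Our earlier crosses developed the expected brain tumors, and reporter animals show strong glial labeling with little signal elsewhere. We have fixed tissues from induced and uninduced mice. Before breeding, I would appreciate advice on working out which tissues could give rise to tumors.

Make skin vessels your priority. Co-stain your tissues for CD31, go from vessel to vessel, and record the reporter-positive fraction among several thousand endothelial cells per site, including controls. Use confocal stacks, since labeled endothelium easily passes for adjacent glia. Neither sparse signal nor earlier crosses clear this lineage. With GFAP-CreER, rare recombined skin endothelial cells can yield no lesions after Pten/Trp53 deletion but almost fully penetrant angiosarcoma when Ptpn12 goes too. This is established for only one line, and labeling in yours would indicate risk without guaranteeing tumors.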